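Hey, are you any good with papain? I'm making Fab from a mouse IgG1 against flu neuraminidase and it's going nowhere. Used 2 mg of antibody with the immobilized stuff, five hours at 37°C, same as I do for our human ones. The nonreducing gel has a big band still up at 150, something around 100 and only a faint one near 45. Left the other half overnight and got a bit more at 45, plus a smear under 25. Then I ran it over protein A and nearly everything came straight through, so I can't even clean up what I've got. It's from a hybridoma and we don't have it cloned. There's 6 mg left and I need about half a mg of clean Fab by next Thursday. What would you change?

Switch to immobilized ficin. Mouse IgG1 cuts poorly with papain, and your gel fits that: intact IgG at 150, partly cut antibody or F(ab')2 at 100, and overdigestion overnight.

Order the resin today (Pierce sells a mouse IgG1 Fab kit). Desalt into 0.1 M citrate, pH 6.0, with 5 mM EDTA and 25 mM fresh cysteine, and equilibrate the resin in the same buffer. Low cysteine gives F(ab')2 instead. Mix 0.25 mg at 37°C and sample at 1, 3 and 5 hours, quenching gel samples with excess iodoacetamide so leftover cysteine doesn't reduce them on heating. Then digest 3 mg under the best conditions, which should cover your half milligram and leave a reserve.

The flow-through is a separate problem, because mouse IgG1 binds protein A weakly in PBS. Remove the cysteine and load in 1.5 M glycine, 3 M NaCl, pH 8.9, to retain Fc and IgG while Fab passes through. Avoid protein G, which can bind mouse Fab too. Finish on Superdex 200 to remove any F(ab')2, and check neuraminidase binding.

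If you kept the old flow-through, that cleanup may rescue some Fab. If ficin can't arrive in time, pilot soluble papain at 1:20 to 1:100 by weight with 10 mM fresh cysteine and 2 mM EDTA at pH 7, stopping with iodoacetamide.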